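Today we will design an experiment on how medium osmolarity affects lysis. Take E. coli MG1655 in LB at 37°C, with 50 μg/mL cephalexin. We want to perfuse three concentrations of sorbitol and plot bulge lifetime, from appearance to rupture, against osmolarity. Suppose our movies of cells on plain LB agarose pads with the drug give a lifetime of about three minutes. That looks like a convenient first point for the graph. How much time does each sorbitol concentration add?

You cannot tell from that graph, because between its first and second points you changed both the medium and the apparatus. These bulges last longer on average under perfusion than on pads, even without sorbitol. That is probably because flow pulls some off their cells, after which they can persist without growing.

So the first point must come from the device. Perfuse LB with cephalexin at the same flow rate, and perform the same medium switch, into medium with no sorbitol. Subtract the mean lifetime in this flow-only control from the mean at each concentration. With enough sorbitol, expect rupture to be postponed for tens of minutes. The protection is real, but sorbitol's share is only the delay beyond the control.

In the analysis, try treating detachment as an outcome of its own, since a free bulge surviving is different from a cell surviving. Note each separation and give the detached fraction beside the lifetimes. That isn't certain to close the gap with pads, so we anchor our curve on the perfused, sorbitol-free point.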